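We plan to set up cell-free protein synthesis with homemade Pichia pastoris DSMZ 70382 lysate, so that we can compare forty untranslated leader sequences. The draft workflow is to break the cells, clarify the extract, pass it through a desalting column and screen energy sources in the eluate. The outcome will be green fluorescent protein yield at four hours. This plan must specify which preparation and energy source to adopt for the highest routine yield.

We will drop the screen in desalted lysate because it could reject a good energy source. Creatine phosphate with creatine kinase is expected to win there, whereas fructose-1,6-bisphosphate (FBP) yields about twice as much as that pair in crude Pichia lysate. Filtration may explain the reversal, but so could reporter, readout or batch differences. Yield will be calculated from fluorescence after subtracting no-template controls. All leaders will be compared in 35% crude lysate, neither desalted nor dialysed, with 40 mM FBP and 7.6 mM magnesium acetate. We will omit NAD, which lowers yield.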